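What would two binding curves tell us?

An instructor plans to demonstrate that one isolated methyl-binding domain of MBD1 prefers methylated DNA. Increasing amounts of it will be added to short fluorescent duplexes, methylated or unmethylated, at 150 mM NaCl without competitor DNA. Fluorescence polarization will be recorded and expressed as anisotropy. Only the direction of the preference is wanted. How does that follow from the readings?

With unchanged brightness, anisotropy averages free and bound DNA: r = r_free + f(r_bound − r_free). With excess protein at concentration P, the bound fraction is f = P/(Kd + P), where Kd is the dissociation constant. The preferred duplex's curve therefore rises earlier.

For GST carrying three MBD1 domains, such curves nearly coincide at 150 mM NaCl and separate at 300–400 mM, although labs differ and its users should compare those salts. This demonstration uses one domain, which already prefers methylated DNA at 150 mM. Keep the planned buffer and show which curve rises first.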